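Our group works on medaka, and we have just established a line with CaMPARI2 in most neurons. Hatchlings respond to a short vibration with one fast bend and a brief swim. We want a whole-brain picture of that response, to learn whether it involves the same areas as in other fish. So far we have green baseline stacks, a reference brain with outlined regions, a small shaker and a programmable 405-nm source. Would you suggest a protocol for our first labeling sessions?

The choice that deserves most care is when the light comes on. Begin with a 250-ms pulse starting 750 ms after each vibration. It seems natural to flash as soon as the swim ends, but in zebrafish escapes, labeling is fainter and less reproducible at 250 ms than at 500-750 ms. The likely, though unproven, reason is that calcium builds up and the protein needs time to become convertible.

That window rests on one behavior in one zebrafish line, and experience elsewhere is mixed, so you will need to establish it for medaka.

1. Inspect your green stacks for the cells you care about. Broadly expressing lines can still omit Mauthner cells.
2. Write down the auditory and reticulospinal regions that will serve as benchmarks.
3. Measure the light where the hatchlings swim, taking 1.1 W/cm² as a starting value.
4. Plan about 100 vibrations with one pulse each, giving 25 s of light. A handful of long exposures makes a noisier map. Rest the animals about 45 s between trials, and expect some habituation anyway.
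5. Treat controls identically, except that their pulse finishes as the vibration starts. This matches slow shifts in behavioral state, which light alone would not. Compare escape frequencies between groups, because the flash is visible.
6. Run the pilot with onsets of 250, 500, 750 and 1,000 ms, using around ten hatchlings per onset.
7. Register each brain to your reference and obtain R, red divided by green, for every region. Express each animal's result as log2(R / median control R).
8. Adopt the onset at which your benchmarks are both strongly enriched and similar across animals.

If the benchmarks look patchy, return to the delay before increasing exposure. If medaka prove very sensitive to the flash, or respond at irregular times, pERK staining may serve you better.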